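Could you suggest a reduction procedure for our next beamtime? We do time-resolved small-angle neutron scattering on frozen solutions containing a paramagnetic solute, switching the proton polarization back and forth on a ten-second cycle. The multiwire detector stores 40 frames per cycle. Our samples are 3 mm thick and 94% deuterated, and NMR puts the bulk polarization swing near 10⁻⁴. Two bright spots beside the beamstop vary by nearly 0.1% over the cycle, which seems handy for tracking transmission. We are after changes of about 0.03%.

Those spots vary far too much to be measuring transmission. For your material, ΔT/T ≈ 0.1ΔP, which predicts about 10⁻⁵, nearly a hundred times less than you see. The likely source is a detector response that oscillates with the framing. Please do not normalize by the spots, because you would write that oscillation into the whole pattern.

Even without that division, the spots' modulation can travel along their wires and contaminate low Q enough to cancel your signal. Removing the cycle average takes out only what is constant, and more cycles will not help. I would plan the beamtime as follows.

1. Adjust the beamstop until as little beam as possible gets past, then leave it alone.

2. Reserve enough time to count matched solvent about as well as the sample. Keep the microwave cycle, trigger, 40 frames and geometry unchanged. This is the most valuable step, and a static solvent measurement cannot replace it.

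3. Put the runs on one scale and remove each run's own cycle mean at every Q, giving Z(Q,k).

4. Calculate C = (1/20)ΣZ cos(2πk/40) and S = (1/20)ΣZ sin(2πk/40). Use higher harmonics only if the residuals show structure.

5. Plot atan2(S,C) for bright pixels. A regular advance from row to row points to the detector. Also compare radial averages from rows through the spots with strips clear of them, which should agree for isotropic scattering.

6. Subtract the solvent's C and S from the sample's at each Q. You need both because the unwanted oscillation may be out of phase with your signal.

7. This assumes the detector behaved alike in both runs, so also fit the uncorrected sample Z with your model and a smooth function of Q and time. A constant offset will not do. Include incoherent scattering that follows the polarization, constrained by NMR, and quote any disagreement as a systematic error.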